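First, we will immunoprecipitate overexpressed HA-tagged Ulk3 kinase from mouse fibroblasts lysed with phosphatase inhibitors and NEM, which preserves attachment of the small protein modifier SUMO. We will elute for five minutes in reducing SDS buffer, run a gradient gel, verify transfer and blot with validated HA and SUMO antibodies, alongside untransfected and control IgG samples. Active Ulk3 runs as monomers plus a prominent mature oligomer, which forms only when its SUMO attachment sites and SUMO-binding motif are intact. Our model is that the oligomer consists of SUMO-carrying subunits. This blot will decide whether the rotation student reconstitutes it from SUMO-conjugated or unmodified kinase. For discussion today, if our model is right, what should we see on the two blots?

Each blot records antibody binding to accessible epitopes, so SUMO can be present in a band without being detected. The simple expectation is that HA reveals unmodified monomer, shifted SUMO-conjugated monomer and oligomer, while the SUMO antibody reveals the latter two.

Loss of SUMO during lysis is unlikely to upset this, because NEM inactivates the cysteine proteases that remove it, and the isopeptide linkage survives reduction. Poor transfer of a large species is covered by the transfer check and the HA signal. Antibody chains and nonspecific bands should be exposed by the untransfected and IgG samples.

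The physical state of the oligomer matters more. Anything that still migrates as an oligomer after reducing SDS treatment is either covalently joined or has resisted unfolding. Under the model, SUMO on one subunit engages the binding motif of another, placing SUMO at the internal contacts of an assembly that has not come apart. An antibody may be unable to reach it there, while an HA tag on a flexible end remains exposed. Validation against ordinary denatured conjugates would not test this. The model can therefore produce an oligomer that is rich in SUMO yet blank on the SUMO blot. The same pattern would arise if SUMO were needed only during assembly and then removed.

If the model is right, the HA blot should show monomers and a prominent oligomer, while the SUMO blot should show any free conjugated monomer but may well show little or nothing at the oligomer position. Masking is a serious possibility, though not a certainty. A SUMO-positive oligomer would support the model, but a negative one would not justify choosing unmodified kinase. Before the student commits, the oligomer band should be excised, thoroughly denatured, digested and analyzed by quantitative mass spectrometry for SUMO relative to Ulk3. That measurement, which does not depend on antibody access, should decide the starting material.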